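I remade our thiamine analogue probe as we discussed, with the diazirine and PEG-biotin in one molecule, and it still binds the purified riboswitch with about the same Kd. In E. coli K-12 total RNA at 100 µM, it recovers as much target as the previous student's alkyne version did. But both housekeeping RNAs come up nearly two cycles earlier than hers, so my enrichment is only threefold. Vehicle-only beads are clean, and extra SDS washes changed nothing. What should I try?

I would go back to the alkyne probe and click biotin on after crosslinking, because the built-in PEG-biotin is the likeliest cause. A preinstalled tag or its linker can bind RNA weakly, and irradiation makes those contacts permanent. That fits your clean vehicle beads and the failure of SDS washes, and an unchanged Kd would not reveal it. The click and cleanup can cost about half the material, but extra background can hide the target in sequencing.

This is a problem with desthiobiotin probes and less certain for ordinary biotin, so check it. Run both probes on the same RNA, since comparing with historical Ct values also captures differences in RNA preparation, lamp and reverse transcription. Include a matched ligand-free version of each. Housekeeping RNA captured by diazirine-PEG-biotin but not by the clicked diazirine-alkyne implicates the tag or linker.

Less probe is also worth trying, though it may not close the gap. Run 100, 30, 10 and 3 µM, going lower if the Kd is well below that range, and compare percent input for each RNA separately. Choose the best ratio of target to housekeeping RNA with usable recovery, then try halving the irradiation. At 100 µM and one lower concentration, include a no-UV sample and one with excess thiamine or TPP. TPP should remove specific riboswitch signal and leave the housekeeping RNAs alone. Even an unselective probe can pass that test, so keep yours only if its ligand-free control also captures little.

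If background persists without UV, the likelier cause is probe carried through cleanup and tethering RNA noncovalently. Her click step probably included an extra purification that you now skip, so add a denaturing column cleanup and an ethanol precipitation before capture. This also stops free biotinylated probe from occupying the beads.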